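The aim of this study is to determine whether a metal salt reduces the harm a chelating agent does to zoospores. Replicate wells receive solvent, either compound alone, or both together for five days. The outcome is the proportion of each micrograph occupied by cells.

Protection will be assessed twice, because spores that survive without growing cannot be distinguished from dead spores by area. We will image when exposure ends, transfer all wells identically to additive-free medium while retaining the spores, and reimage about four days later. At both times, we will subtract chelator-only coverage from coverage under the combined treatment. An early advantage will indicate growth during exposure, whereas an exclusively late one will indicate preserved ability to recover. Since this response may not occur in every species, a pilot will check dose and timing.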